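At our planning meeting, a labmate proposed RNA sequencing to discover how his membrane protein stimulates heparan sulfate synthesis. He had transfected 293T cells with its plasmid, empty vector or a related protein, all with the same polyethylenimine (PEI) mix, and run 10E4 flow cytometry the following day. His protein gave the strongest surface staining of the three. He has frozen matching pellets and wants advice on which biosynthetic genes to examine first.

Every sample received PEI the day before staining, and none shows the untreated level. PEI binds heparan sulfate proteoglycans and draws them into the cell. His protein could outstain both controls simply by slowing that removal, leaving no extra synthesis for sequencing to explain. A shared mix cannot reveal this.

He should keep the pellets frozen and deliver all three plasmids with Lipofectamine, alongside a PEI set and untreated cells, collecting everything together without trypsin. Lipid-treated vector cells must stain like untreated cells, or he will need another route, such as stable inducible expression. A probe that does not bind heparan sulfate should show similar surface expression with both reagents.

He can then calculate test / vector for each reagent from background-subtracted medians. A gain with both that exceeds untreated cells would justify investigating synthesis as one explanation. A gain confined to PEI that approaches the untreated level suggests protection, and he should then measure internalization directly. Protection has only narrow, mostly qualitative support, but this check costs far less than sequencing.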